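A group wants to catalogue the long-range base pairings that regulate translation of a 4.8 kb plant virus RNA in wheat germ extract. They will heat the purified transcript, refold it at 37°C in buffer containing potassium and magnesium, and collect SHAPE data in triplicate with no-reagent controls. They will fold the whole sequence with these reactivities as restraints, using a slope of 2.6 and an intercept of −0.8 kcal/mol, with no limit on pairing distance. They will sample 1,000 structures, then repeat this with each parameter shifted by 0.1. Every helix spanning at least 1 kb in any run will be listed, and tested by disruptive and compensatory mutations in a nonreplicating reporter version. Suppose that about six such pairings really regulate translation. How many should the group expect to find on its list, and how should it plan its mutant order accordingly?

SHAPE reports how flexible each nucleotide is, averaged over all molecules, but does not identify its partner. Triplicates and no-reagent controls should make those measurements dependable, and unrestricted pairing distance allows remote partners to be considered. Whether the right ones are chosen depends on their occupancy in the tube and on the folding model.

Regulatory contacts across kilobases are often only five to ten base pairs long. A given six-base complement occurs by chance about once in 4,000 nucleotides, and more often with G–U pairs, so sequence alone offers little discrimination. Local hairpins also form well before distant segments meet during refolding. A contact just 1.5 kcal/mol less stable than its local competitor would occupy under a tenth of molecules at equilibrium. That could suffice for translation, especially with help from proteins or ribosomes absent from the probing buffer, yet the reactivities would mainly describe the competitor. Standard folding also forbids crossing helices, so even a well-populated contact can be excluded by another pairing.

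Would the sampling recover these omissions? A thousand structures will usually include a helix to which the model assigns a probability of a few tenths of a percent. However, a scoring error of 5 kcal/mol, plausible for competing folds of this size, suppresses one about three-thousandfold. Shifting a parameter by 0.1 moves a short helix by roughly 1 or 2 kcal/mol at most, and often moves its competitor similarly. The additional runs will therefore mostly revisit the same alternatives.

Stable contacts that fit the dominant fold should appear, while transient or crossing ones will often be missing. Compensatory mutations can remove false entries from the list, but cannot reveal pairings that never reached it.

The group should expect about two of the six, with one to four plausible, as a judgment rather than a calculated rate. It should order a first round for only the best-supported helices, and reserve about half its budget for unlisted candidates identified by conserved complementarity in related viruses.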